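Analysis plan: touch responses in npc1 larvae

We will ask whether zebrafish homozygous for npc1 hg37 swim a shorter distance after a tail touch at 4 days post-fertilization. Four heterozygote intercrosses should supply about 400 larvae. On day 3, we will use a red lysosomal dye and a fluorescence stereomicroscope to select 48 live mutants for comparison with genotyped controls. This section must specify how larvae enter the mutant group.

Assignment will rest on olfactory placode fluorescence after a 2-hour washout. Brightness immediately after staining will not be used, because 3-day mutants then differ little from siblings. Following washout, mutant placodes retain a strong signal that sibling placodes lack, and nearly all larvae selected this way are homozygous.

Each clutch will receive LysoTracker Red DND-99, 1:1000 in egg water, for 1 hour in darkness, followed by three rinses and 2 hours without dye. We will then draw the 48 larvae at random from those whose placodes remain strongly red.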